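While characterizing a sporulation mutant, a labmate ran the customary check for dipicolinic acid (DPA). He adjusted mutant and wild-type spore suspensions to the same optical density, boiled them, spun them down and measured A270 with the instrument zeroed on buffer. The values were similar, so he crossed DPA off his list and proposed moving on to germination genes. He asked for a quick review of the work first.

Put DPA back on the list. The measurement totals everything in the liquid that absorbs at 270 nm, and the strains need not contribute equal amounts of other material. A mutant with negligible DPA can match wild type on background alone. How often that happens across species is unknown, so test it directly.

1. Count the spores, since DPA loss can change optical density per spore. Use about three independent preparations per strain.
2. Most importantly, halve every preparation. Give one half an hour of boiling and the other an hour at 37°C, then pellet both.
3. Record both supernatant absorbances and ΔA270 = boiled − unboiled. A high starting value that barely rises suggests interference, although leaked DPA can look identical.
4. Distinguish these by fluorescence with and without terbium (excitation 270 nm, emission 545 nm), using standards in the same phosphate-free buffer. Strong terbium signal without boiling suggests leakage or premature germination.
5. Multiply the boiled-minus-unboiled DPA concentration by extract volume and divide by spore count.

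Base the conclusion on that figure, once DPA added to the extracts is shown to be recovered.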